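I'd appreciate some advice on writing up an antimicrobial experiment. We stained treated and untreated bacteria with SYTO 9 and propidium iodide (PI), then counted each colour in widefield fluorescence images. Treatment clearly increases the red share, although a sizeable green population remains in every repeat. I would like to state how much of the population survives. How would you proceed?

Write "no more than" for survival from green counts and "no less than" for damage from red counts. Both statements require that PI staining outside cells is uncommon.

Damaged bacteria that have apparently shed their nucleic acids take up no visible PI, yet keep an outline of SYTO 9 that PI cannot remove. At widefield resolution, they look alive.

Next, inspect your green population by structured illumination and reclassify hollow, PI-negative cells as damaged. Experience varies among labs, so this also tests whether the effect applies to you. Back any survival claim with colony counts.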